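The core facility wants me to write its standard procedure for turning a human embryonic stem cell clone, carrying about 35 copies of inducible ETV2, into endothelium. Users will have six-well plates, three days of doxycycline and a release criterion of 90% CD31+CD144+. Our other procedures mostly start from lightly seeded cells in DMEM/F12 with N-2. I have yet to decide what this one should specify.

Copying our template would mean carrying a general support recipe into a process driven by one overexpressed gene. Such recipes are chosen to keep cells thriving, which is a different aim from getting nearly all of them to change identity. A well-fed culture can be a less pure one.

N-2 supplies insulin, and insulin added to DMEM/F12 can lower the endothelial fraction during ETV2 induction. Users might get full wells that fail release, then assume the transgene had gone silent. Substituting LaSR could give as little as 30%. I can't explain these medium effects, and they aren't consistent across labs, so I'll run our clone with and without N-2, at three densities, and check purity and yield before issuing anything.

The draft will say that induction medium can make or break purity, and that the default is insulin-free DMEM/F12 with 1 µg/mL doxycycline and no other additions. Seeding will be 100,000–300,000 cells/cm², for near confluence overnight. I'll warn users that the layer thins and that they should let it. Expansion starts on day 3, on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.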